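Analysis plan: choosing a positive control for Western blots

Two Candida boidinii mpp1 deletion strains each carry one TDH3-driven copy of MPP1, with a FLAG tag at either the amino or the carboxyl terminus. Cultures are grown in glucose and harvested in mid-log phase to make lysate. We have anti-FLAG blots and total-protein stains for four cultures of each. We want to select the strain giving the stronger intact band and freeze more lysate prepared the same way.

We will divide each background-corrected, full-length band by its lane's total protein, staying within the linear range, and compare strain means with a confidence interval. The strain with the stronger clean band will supply the stock.

A lone TDH3-driven copy becomes inadequate when it must replace induced Mpp1 on methanol, where target expression is weak and growth fails. These cells are harvested from glucose and need only provide detectable protein. There is no induced level to match, so neither a copy-number series nor formaldehyde monitoring is needed.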